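Within minutes to hours, a plastic bead can take up half its eventual load of a pollutant. I have been reading that a simple exponential from zero swallows this burst by raising its rate constant. The bias varies between materials and can even reverse their ranking.

Brain perfusion imaging has a similar trouble. Treating the fluid around the brain as signal-free adds its signal to grey matter, so groups with different fluid volumes could seem to differ in blood flow. Both models push what they omit into the number being compared.

Now for my own job.

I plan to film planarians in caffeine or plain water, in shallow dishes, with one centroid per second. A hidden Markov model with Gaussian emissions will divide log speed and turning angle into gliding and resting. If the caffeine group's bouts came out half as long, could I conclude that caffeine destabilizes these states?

My model also omits something, namely heavy tails. Outlying frames would be my burst or fluid signal, and switching would be my inflated number. In nematodes, lone outliers split Gaussian bouts even after a log-like transform. For planarians I can only suspect it, but a few more twitches under caffeine could mimic unstable states.

I couldn't conclude anything until I refitted. Instead of adding a term, I would use Student's t emissions with five degrees of freedom, pooling covariance and fixing switching at 1/86,400 per frame before one last unconstrained pass. I would also try a reversal flag and acceleration in place of turning angle, which is unreliable near rest. A real difference should survive this refit, persist across switching penalties and be visible in the videos.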